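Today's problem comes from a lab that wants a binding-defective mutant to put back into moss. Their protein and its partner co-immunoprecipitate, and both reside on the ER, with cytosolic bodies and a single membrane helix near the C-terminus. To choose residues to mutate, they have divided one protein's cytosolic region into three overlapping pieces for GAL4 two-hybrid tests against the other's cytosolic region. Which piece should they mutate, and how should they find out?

They cannot choose a mutation until they have a binding signal to lose, and every piece here omits a region that may be essential. The tail anchor can form the interface or position it. All three pieces could fail, or the lab could spend months mutating the wrong domain.

So begin with both proteins complete, ending at their natural stops, with GAL4 on the front. Yes, anchored proteins can give specific signals in this nuclear assay. Try each as bait and as prey, and alongside them remove the anchor from one, the other and both. Select for histidine and adenine reporters, using empty vectors and an unrelated anchored ER protein as negatives. We have few precedents, so this comparison is how you learn about your pair.

Once the complete pair works, delete progressively from the N-terminus, leaving the anchor attached. Rerun the negatives each time, because fragments can become promiscuous. Mutate within the smallest selective fragment. Finally, check the full-length mutant's abundance, location and co-immunoprecipitation in moss, since a mislocalized protein can masquerade as one that cannot bind.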